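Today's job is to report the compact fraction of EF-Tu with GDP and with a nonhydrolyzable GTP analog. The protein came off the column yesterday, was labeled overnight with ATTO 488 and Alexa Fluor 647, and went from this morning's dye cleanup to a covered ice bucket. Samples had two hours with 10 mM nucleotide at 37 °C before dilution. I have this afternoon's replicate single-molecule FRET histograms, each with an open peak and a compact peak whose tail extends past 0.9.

Do I have any reason to distrust that tail? Labeled EF-Tu can acquire a false population at 0.9–1 when it has been frozen and thawed, and that would inflate the compact fraction. But this protein went from purification through labeling to the microscope without being frozen. That cause is absent, so I have no need to relabel or run a storage comparison. The two-hour incubation also covers the excess compact signal seen just after adding GDP.

I will analyze the data as usual. I will select doubly labeled molecules, apply our standard corrections, and fit the open and compact populations. The compact fraction is the compact area divided by the sum of both areas. The tail stays in, because shot noise broadens a real compact peak and cutting at 0.9 would throw away valid molecules.

Then I will check that the analog shifts the population toward compact and report both fractions with their replicate spread. As always, the final figure will need at least three measurements from two purifications.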